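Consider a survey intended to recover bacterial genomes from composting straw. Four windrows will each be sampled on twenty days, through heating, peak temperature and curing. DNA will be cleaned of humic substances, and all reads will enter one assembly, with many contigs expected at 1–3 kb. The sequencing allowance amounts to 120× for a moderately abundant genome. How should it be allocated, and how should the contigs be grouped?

Begin with what a single entry in the data table will contain. Whenever a set number of observations is distributed over more categories, the entries shrink. Large counts behave much like continuous measurements, whereas small ones do not, and a model that ignores the difference ends up fitting accidents of sampling.

With 80 libraries, a 1 kb contig at 1.5× receives about ten 150-base reads per library. One from an organism ten times rarer receives about one, and often none. After CONCOCT adds pseudocounts and takes logarithms, neighbouring pieces of that genome may look unrelated. The survey could lose its scarcer straw degraders.

Extra samples at a fixed total can therefore weaken a coverage-based binner. Support comes from simulations with older tools, and other laboratories' results are mixed, so first simulate a compost-like community at 120× in 5, 10, 20, 40 and 80 portions, scoring each candidate binner's precision and recall.

If accuracy declines, give the coverage-based tool 10–20 samples spanning the three phases, at 6–12×, with one coverage column per sample. If short-lived populations make all 80 necessary, use a multinomial mixture instead. Tabulate raw reads for contigs above 1 kb, alternate between estimating contig memberships and each genome's sample proportions until they converge, and select the number of genomes that minimises BIC.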